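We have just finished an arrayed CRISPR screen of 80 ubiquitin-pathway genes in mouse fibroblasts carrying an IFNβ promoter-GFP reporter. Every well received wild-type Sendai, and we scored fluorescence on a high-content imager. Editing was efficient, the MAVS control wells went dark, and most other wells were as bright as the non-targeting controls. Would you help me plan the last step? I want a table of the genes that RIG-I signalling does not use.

Ordinarily you would call every bright well negative, but wild-type Sendai can sustain interferon induction after a partial contributor is deleted. Dark MAVS wells prove only that you can detect core components.

Rescreen with established C- or V-deficient Sendai beside wild-type virus, matching dose and timing, and add Newcastle disease virus and transfected in vitro-transcribed dsRNA. Supplement GFP with IRF3 activation, IL-6 for NF-κB, and early non-α4 IFNα transcripts for IRF7. Verify new hits by re-expression, and list only consistently normal genes as dispensable here. The precedent is one adaptor, so I cannot predict how many calls will change.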